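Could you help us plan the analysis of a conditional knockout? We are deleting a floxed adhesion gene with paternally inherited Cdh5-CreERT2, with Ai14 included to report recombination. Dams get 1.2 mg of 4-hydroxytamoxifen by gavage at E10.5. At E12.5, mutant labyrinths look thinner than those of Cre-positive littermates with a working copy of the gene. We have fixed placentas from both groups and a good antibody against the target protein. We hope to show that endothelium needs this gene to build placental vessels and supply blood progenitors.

First establish where the gene is lost, because this driver also acts in trophoblast, which could contribute to the thin labyrinth. Paternal inheritance offers no protection, since trophoblast comes from the conceptus.

1. **Map the expected recombination.** From the maternal side, expect tdTomato in sinusoidal giant cells and syncytiotrophoblast I (SynT-I), none in syncytiotrophoblast II (SynT-II), and labeling in most fetal endothelium. Inspect invasive trophoblast around decidual vessels too, as it is also labeled.

2. **Test both syncytial layers.** Costain tdTomato with MCT1 for SynT-I and MCT4 for SynT-II, and resolve them by confocal microscopy. The MCT4 band should separate two red compartments. Using only MCT4 would wrongly clear the trophoblast.

3. **Check deletion directly.** Compare target protein in mutant and control endothelium, SynT-I, and giant cells. Ai14 recombines easily, so a red cell may retain your gene.

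4. **Measure vessels independently.** Use Endomucin or CD34 on adjacent sections. Red outlines also surround maternal spaces, so a trophoblast change could otherwise pass for a vascular one.

5. **Define progenitors strictly.** Require c-Kit, nuclear RUNX, and residence in a fetal vessel. Giant cells can be both red and strongly c-Kit-positive.

6. **Calculate labeling by cell type.** Divide marker-positive cells carrying tdTomato by all marker-positive cells, substituting length or area for syncytia. Expect about 70% for control progenitors.

7. **Do not rely on earlier dosing for specificity.** An E7.5 pulse reaches little labyrinth endothelium and about 5% of progenitors, yet labels most fetal macrophages, most parietal giant cells, and some junctional zone trophoblast.

8. **Match your claims to the results.** If trophoblast loses the protein, this cross cannot assign the defect to endothelium alone. Nor does it show that progenitors arose locally, since aortic endothelium is labeled too. Hoxa13-Cre is a helpful comparison, marking virtually all placental endothelium but almost no placental hematopoietic progenitors.

The evidence for these expectations is modest, and trophoblast labeling may be incomplete, so begin by running step 2 on your controls.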